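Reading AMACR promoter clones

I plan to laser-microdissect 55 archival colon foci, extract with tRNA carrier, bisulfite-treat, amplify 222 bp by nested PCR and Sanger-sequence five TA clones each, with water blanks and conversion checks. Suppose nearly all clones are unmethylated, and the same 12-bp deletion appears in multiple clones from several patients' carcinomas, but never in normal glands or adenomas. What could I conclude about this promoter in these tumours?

My first question is whether the chemistry could have made the deletion. Bisulfite converts cytosines and breaks strands, but broken templates usually just fail to amplify. The converted, repetitive sequence could encourage polymerase slippage, yet that would have to produce the same 12-bp loss in several carcinomas while sparing similarly processed normal glands and adenomas. With nearly all templates unmethylated, their converted sequences should be equally prone to it, so I think this is unlikely.

I also consider how few molecules survive in microdissected archival tissue. Five clones could descend from one template, so I would count patients and avoid estimating allele fractions. Recurrence across patients is the stronger evidence, and clean blanks with carcinoma-only occurrence would argue against nested PCR carryover.

I would conclude that this stretch of the promoter is largely unmethylated in all the tissue types sampled and carries a recurrent, carcinoma-associated 12-bp deletion. Methylation changes here are therefore unlikely to explain differences in AMACR expression. The deletion is probably somatic if the negative normal glands came from those same patients, while otherwise an inherited variant remains possible. Sequencing unconverted tumour and matched normal DNA would settle that and define the breakpoints. Any effect on transcription needs a functional test.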